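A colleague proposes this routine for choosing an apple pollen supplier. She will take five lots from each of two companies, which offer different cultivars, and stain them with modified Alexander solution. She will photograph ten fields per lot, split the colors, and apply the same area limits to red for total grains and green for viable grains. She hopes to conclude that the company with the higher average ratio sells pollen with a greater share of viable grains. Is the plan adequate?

**Review.** The sampling is reasonable, but the shared area limits need checking before the ratios can support that conclusion. With grapevine pollen, this stain can be accompanied by small fuchsin-stained blobs, more commonly in some cultivars than others. They are picked up in green only, so each accepted blob is credited as viable without joining the total. For apple, treat this as a risk to test. It could favor one company, and photographing more fields would not cure it.

Please add a short pilot. Size the aborted grains, viable grains and any blobs in every cultivar. Choose a red floor that preserves aborted grains and a green floor a little under the smallest viable grain, using your own measurements instead of grapevine pixel values. Count a few fields per cultivar by hand, including any crowded with blobs. Run these with matching floors and then separate floors, and examine what the change discards.

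If both runs give the same answer and match your tally, proceed as written. If separate floors discard only unwanted objects and agree better, adopt them. Lower the green floor if it costs viable grains, and score manually any lots in which blobs still get through. Then compare the suppliers.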